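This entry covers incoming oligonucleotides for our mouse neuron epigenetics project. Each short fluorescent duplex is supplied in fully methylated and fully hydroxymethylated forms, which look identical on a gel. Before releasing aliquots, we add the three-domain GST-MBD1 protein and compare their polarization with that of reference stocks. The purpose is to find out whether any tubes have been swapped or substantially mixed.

1. Prepare 10–20 nM duplex in 20 mM HEPES, pH 7.4, with 300 mM NaCl. Ordinary 150 mM saline hides this protein's preference, probably because its repeated domains bind DNA nonspecifically through charge.
2. Add protein to 0.5 µM, since salt also lowers affinity.
3. Read after 10–15 minutes beside reference mixtures. Methylated DNA should read higher.
4. Verify separation for each new sequence, because outcomes differ among labs. If it is poor, titrate protein to several micromolar across 150–400 mM NaCl or higher before judging any tube.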